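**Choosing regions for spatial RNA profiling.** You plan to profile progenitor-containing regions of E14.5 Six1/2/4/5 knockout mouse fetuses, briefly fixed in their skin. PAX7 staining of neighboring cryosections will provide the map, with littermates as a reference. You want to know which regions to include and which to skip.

Do not discard a region just because it is blank after citrate retrieval. Anecdotally, cold acetone exposes PAX7+ cells in these mutants that citrate misses, even when controls stain well. Match dissection and fixation across genotypes. Then test consecutive guide sections with citrate, with acetone (10 minutes at −20°C, followed by a 10-minute air-dry) and with both, including no-primary slides. Map both genotypes with the treatment showing the most specific nuclear staining, or with citrate if they are equal. Exclude a region as progenitor-free only when an independent progenitor marker is negative too.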